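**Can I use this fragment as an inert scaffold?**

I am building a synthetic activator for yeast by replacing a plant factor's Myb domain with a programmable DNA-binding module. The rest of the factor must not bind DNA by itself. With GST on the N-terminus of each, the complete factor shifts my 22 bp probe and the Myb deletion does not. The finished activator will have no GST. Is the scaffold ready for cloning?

**Best answer:** Your scaffold might regain DNA binding when GST is gone. A tag can hide a remaining contact surface while leaving the complete factor apparently healthy, because its Myb domain compensates.

Cut GST off both proteins, purify it away, and repeat the titrations on 20, 40 and 60 bp DNA, since short probes can miss contacts. If cleavage fails, compare both with C-terminal tags too. Treat the scaffold as inert only if it stays unbound throughout while the complete factor binds. Give the untagged result priority.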